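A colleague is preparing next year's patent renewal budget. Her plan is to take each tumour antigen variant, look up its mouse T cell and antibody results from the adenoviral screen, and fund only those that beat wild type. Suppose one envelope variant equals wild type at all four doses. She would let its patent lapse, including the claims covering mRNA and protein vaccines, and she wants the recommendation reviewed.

This would surrender uses that the screen never tested. Despite equalling wild type across adenoviral doses in mice, a variant can be more immunogenic as mRNA or adjuvanted protein. That is known for a HERV-K envelope point mutant, so she should count this variant's value as undecided. Commission an mRNA prime and boost of variant and wild type, using about ten mice each and 1.5 µg per dose, and compare T cells and antibodies between those groups. Keep the renewal in the budget while that work is done.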